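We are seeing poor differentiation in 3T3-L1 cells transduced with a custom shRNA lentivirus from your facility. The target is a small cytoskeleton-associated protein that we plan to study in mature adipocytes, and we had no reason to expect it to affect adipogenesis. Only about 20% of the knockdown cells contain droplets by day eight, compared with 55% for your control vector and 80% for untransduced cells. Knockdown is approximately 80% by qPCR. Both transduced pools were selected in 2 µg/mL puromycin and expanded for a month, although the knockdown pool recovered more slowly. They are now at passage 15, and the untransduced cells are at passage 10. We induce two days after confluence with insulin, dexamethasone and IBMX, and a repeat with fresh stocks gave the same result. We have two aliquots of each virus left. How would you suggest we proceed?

We suggest remaking the pools in your earliest-passage cells and inducing within two weeks. The control's drop to 55% implicates culture history, although the further drop may be hairpin specific. These are the likely causes, in order:

1. Selection and prolonged expansion reduced competence, particularly if few knockdown cells survived. Use one aliquot of each virus with 8 µg/mL polybrene, aiming for similar transduction rates. Select for three to four days, keep cells below 70% confluence in calf serum during expansion, and induce without puromycin beside passage-matched untransduced cells.
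2. The target contributes to adipogenesis, which requires extensive cytoskeletal remodeling. An independent hairpin should then reproduce the defect, and an shRNA-resistant cDNA should rescue it.
3. The hairpin has an off-target effect. In that case, a second hairpin with equal knockdown should differentiate normally and can replace it.

If the fresh pools differentiate equally, simply proceed. Compare Oil Red O, Pparg and Fabp4 at day eight, and include wells with 1 to 2 µM rosiglitazone during induction, which improves yield but can mask a real defect.

Since your interest is mature adipocytes, the best fallback is knockdown after differentiation, using siRNA at days six to eight or a doxycycline-inducible hairpin. Keep the remaining aliquots frozen until you have this comparison.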